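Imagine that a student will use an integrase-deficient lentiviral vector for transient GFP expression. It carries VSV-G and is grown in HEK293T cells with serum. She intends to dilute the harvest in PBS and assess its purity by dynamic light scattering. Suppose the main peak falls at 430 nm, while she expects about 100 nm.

What is the likely source?

It is probably clustered vector. Ordinary serum-grown VSV-G lentiviral vector clusters at 400-500 nm when serum protein is scarce relative to virus.

Should she filter before sizing?

No. A 0.2 µm filter removes such clusters and about half the p24.

How can she identify the peak?

She should dilute an aliquot tenfold in calcium-free PBS with 10% fetal bovine serum. If the peak disappears and the signal above a serum blank survives filtration, she should count it as vector.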